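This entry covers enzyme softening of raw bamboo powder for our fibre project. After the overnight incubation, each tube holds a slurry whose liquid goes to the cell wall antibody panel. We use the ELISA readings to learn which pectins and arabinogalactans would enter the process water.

1. **Finish with 5 minutes on ice.** Brief boiling can erase much of the dissolved arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating attached proteins.
2. **Spin for 15 minutes at 4,000 × g and 4 °C, then filter cold (low-binding, 0.2 µm).** This removes the solids.
3. **Snap-freeze single-use aliquots for −80 °C storage.** Chilling only slows the enzyme.
4. **Compare heated and unheated enzyme-free slurries before adopting any heat step.** The loss in bamboo is uncertain, and heating everything conceals it. Require agreement within replicate variation for each antibody group.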